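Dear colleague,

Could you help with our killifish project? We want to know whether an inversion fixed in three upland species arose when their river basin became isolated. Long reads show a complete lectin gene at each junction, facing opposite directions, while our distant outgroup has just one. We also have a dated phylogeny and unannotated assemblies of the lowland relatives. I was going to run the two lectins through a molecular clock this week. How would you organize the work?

I would start with those lowland assemblies. Your lectins may have sat side by side for ages before an inversion parted them and turned one around. That looks much like copies born with the inversion through staggered breaks, and it is too frequent to discount as the less economical story. One lectin in a distant fish leaves both possibilities open.

1. Score the orientation in every species. Place the inversion after the carriers separated from their closest uninverted relatives and before they separated from each other. Compare this window with the basin's isolation.
2. Align both junctions and the lowland locus, spacers included. Copied intergenic DNA with broken genes would favor simultaneous origin, but your complete genes make me doubt it.
3. Make a lectin family tree and look for the pair lying together in lowland fish, which would strongly indicate earlier duplication.
4. Run your clock as T = K/(2r), with corrected synonymous divergence for K and a killifish neutral rate per lineage for r.
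5. Accept T as the inversion date only if both the window and the junction structure support it. Otherwise, present it as the duplication date and a rough upper limit.

Bear in mind that ongoing gene conversion would undermine that limit, and that an inversion long polymorphic in the ancestor could predate the window.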